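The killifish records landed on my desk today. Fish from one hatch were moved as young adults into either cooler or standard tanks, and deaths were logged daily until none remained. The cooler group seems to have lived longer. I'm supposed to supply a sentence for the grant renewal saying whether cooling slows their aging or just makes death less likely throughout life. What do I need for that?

I need another hatch, raised independently. I could fit Gompertz hazards, a·exp(bt), and see which parameter moves, but baseline and slope compensate for each other, and even tight intervals ignore differences between hatches. The same overall benefit could divide quite differently next time. The evidence for that is thin and comes from mice, so I'll check by fitting each hatch separately. Only if cooling shifts the parameters similarly in direction and size will I label it. The renewal gets survival curves, a Cox hazard ratio, and a request to fund the repeat.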